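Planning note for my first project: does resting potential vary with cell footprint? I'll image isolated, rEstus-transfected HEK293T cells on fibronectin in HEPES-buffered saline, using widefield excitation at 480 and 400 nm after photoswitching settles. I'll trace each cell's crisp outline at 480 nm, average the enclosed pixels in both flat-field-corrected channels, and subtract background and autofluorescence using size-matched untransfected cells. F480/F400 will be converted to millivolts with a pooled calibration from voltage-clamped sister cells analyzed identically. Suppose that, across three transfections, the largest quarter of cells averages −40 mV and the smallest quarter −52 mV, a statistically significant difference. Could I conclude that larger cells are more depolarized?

Your difference is 12 mV, so what matters is whether anything that varies with footprint could shift the reading by several millivolts. Expression level and cell thickness largely cancel in the ratio. You have also dealt with uneven illumination, photoswitching and size-dependent autofluorescence, and isolated cells have no electrical coupling to neighbors.

However, averaging everything inside the outline includes sensor in the endoplasmic reticulum, Golgi and vesicles, which fluoresces without following the plasma membrane voltage. A crisp outline doesn't make that pool negligible, because membrane viewed edge-on looks bright even with substantial fluorescence inside. Your pooled calibration corrects for the average internal contribution, but leaves any dependence on size.

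Could that be enough? As a rough model, take a linear response and let internal sensor report about 0 mV. Suppose small cells have 80% of their signal at the surface. Large cells at the same true voltage would read −40 instead of −52 mV if their surface share were 80% × 40/52, or about 62%. For similarly shaped cells, tripling the footprint raises volume per surface area about 1.7-fold. If internal sensor scales with volume, that alone lowers the share to 70%, producing roughly half your difference. These fractions are guesses, and flattening could reverse the bias, but plausible differences in geometry and trafficking are on the scale of your effect. They would also recur in every transfection, so significance doesn't exclude them.

Your voltage-clamped cells can settle this. Plot their F480/F400 against footprint at a common holding potential near −45 mV, adding cells if the size extremes are poorly covered. If any size dependence is confidently well below the equivalent of 12 mV, your interpretation holds; otherwise, recalibrate by size and see what remains. Until then, you can't conclude that larger cells are more depolarized, because there is a real risk that sensor distribution accounts for much of the difference.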